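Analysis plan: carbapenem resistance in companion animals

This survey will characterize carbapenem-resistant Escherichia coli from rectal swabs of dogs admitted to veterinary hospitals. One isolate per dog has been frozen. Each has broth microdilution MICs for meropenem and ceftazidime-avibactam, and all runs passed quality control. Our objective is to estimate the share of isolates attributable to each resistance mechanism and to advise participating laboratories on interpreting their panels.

Every isolate will undergo PCR for NDM, VIM and IMP, alongside KPC and OXA-48-like genes, regardless of its ceftazidime-avibactam MIC. Screening only those resistant to that combination could undercount metallo-β-lactamases (MBLs). These enzymes depend on zinc, and some producers appear susceptible in standard broth even when controls pass.

We will divide the number of susceptible MBL gene carriers by the number of all MBL gene carriers and give a confidence interval. This fraction varies too much between collections to borrow.

Susceptible carriers will then be assessed for activity. Meropenem disks (10 µg) will spend four hours in broth suspensions with and without 5 mM EDTA, followed by overnight incubation on a susceptible E. coli lawn. Provided the untreated suspension shows carbapenemase activity, a zone gain of at least 5 mm with EDTA will indicate an MBL. A coexisting serine carbapenemase can conceal this gain. Inactive carriers will be sequenced for gene damage.

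Only active producers will be retested with added zinc sulfate, at several levels spanning 0.07–0.17 mM, with replicates, unsupplemented wells, control strains and growth controls. Evidence for supplementation is thin, so these MICs will remain exploratory.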